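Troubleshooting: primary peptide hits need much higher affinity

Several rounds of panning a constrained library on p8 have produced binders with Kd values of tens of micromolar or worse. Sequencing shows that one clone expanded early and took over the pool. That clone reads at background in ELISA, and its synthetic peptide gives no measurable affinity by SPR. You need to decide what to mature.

The leading clone may be a fast grower, or it may bind too weakly for either assay while enriching through avidity. The two negatives cannot distinguish these explanations. Because a weaker starter can mature further, advance it provisionally with your best confirmed hit.

To investigate, adjust phage concentration to find a usable signal and add a confirmed peptide as competitor. Inhibition points to an overlapping site, but its absence settles nothing. Then mutate each non-cysteine position separately with NNK, pool, and pan for about two rounds. From residue frequencies before (F0) and after (F1), score enrichment as (F1−F0)/(1−F0) and depletion as (F1−F0)/F0. Preferences in previously unvaried loops suggest extra contacts. Reject the candidate if omitting target leaves recovery and preferences unchanged, since the odds of a successful rescue are not established.

To improve it, fully randomize those loops in separate p8 libraries while holding the original binding loops constant. Going straight to monovalent p3 risks losing it. Continue on p3 with improved clones that exceed twice ELISA background there, and verify several folded descendants by SPR.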